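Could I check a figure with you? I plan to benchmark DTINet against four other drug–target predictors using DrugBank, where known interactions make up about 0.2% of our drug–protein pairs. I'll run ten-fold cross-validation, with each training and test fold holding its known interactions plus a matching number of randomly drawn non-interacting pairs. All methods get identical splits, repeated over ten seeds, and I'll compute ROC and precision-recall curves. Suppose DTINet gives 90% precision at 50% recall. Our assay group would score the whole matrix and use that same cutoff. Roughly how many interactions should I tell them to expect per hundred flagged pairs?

The 90% figure comes from a test set in which half the pairs interact, whereas only one pair in 500 is a known interaction in the full matrix. Recall and false-positive rate should carry over at a fixed cutoff, because the negatives were drawn randomly. Precision will not, because it depends on prevalence.

In a balanced test of 1,000 positives and 1,000 negatives, 50% recall gives 500 true hits. At 90% precision, about 56 false hits accompany them, a false-positive rate of 5.6%. In the full matrix, those 1,000 positives sit among 499,000 negatives. The same cutoff still finds 500, but also flags about 27,700 negatives, giving 1.8% precision.

Some supposed negatives are undiscovered interactions, so the true yield could be higher. However, restoring 90% would require nearly all those apparent false hits to be real, implying over twenty times as many interactions as are currently known in this flagged set alone. That is implausible.

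The assay group should expect roughly two known interactions per hundred flagged pairs, about ninefold better than random selection. The yield of new interactions needs a pilot assay. Before testing begins, precision should be recomputed on held-out data at the natural prevalence and a stricter cutoff chosen from the top-ranked pairs.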